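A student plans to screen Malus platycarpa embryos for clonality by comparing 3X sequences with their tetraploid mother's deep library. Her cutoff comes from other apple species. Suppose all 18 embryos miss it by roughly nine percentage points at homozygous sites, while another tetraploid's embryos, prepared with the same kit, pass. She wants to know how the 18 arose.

Does this show outcrossing?

No. In this species, genotyping error can make even the mother's DNA fail, although other tetraploids behave normally.

What should she measure next?

She should score two 3X replicates of this mother, prepared like the embryos, against the deep library and compare them with other mothers' replicates.

How should she act on the scores?

If they agree, she keeps the cutoff. If both stay low after identity and pipeline checks, she sets a separate baseline. That may still misclassify embryos, so she should withhold judgement pending cytometry or deeper genotyping.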